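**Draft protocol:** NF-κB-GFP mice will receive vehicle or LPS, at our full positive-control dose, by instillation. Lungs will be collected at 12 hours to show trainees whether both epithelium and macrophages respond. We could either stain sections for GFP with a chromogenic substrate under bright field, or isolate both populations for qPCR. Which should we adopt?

**Comments:** Lung autofluorescence, the familiar objection, cannot affect a bright-field stain. A subtler issue is letting visible signal define a responder, because faint responses can fall below detection. After carbon nanoparticles, these reporters can stay blank in an inflamed lung, probably for that reason, and qPCR of purified cells must decide.

That problem requires a weak stimulus. Yours is full-dose LPS, which stains both populations strongly at this time. Staining will answer the question with less labour and preserve the anatomy.

1. Fix and section the lungs at 12 hours.
2. Stain LPS and vehicle sections together for GFP.
3. Score epithelium and macrophages against vehicle in the usual way.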